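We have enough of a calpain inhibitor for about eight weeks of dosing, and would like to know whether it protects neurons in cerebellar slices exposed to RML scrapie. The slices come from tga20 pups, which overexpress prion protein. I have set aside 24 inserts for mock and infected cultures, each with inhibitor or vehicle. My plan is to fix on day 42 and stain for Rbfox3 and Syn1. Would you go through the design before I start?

A hasty review would reject day 42 as too early and send you off to buy months of inhibitor that you do not need. That objection applies to wild-type cerebellar slices, which can follow roughly the living animal's course with RML. Their prion load levels off around week 11, yet neuronal loss may not show until about week 20, so comparisons belong on days 140–168. Your slices overexpress prion protein and degenerate much sooner. Six weeks is the usual endpoint for them, so keep it.

1. Assign six inserts to each of your four groups, spreading slices from each pup across the groups. This prevents differences between animals from looking like drug effects.
2. Use the same solvent concentration throughout, and add fresh inhibitor at every feed. Three 1 mL changes a week for six weeks require 18 mL per insert. Your twelve treated inserts therefore need 216 mL of dosed medium before overage.
3. Inspect the cultures at each feed, and apply exclusion rules for contamination or detachment that you wrote down beforehand.
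4. Fix every group on day 42, and stain them together for Rbfox3 and Syn1.
5. Collect confocal projections of the granule layer with identical settings. With the labels hidden, measure stained area in three fields per slice and average them. Then average the slices on each insert, since they share their medium.
6. Check that infected vehicle cultures have lost signal relative to mock vehicle cultures. Any protection assay needs this control, and without that loss the result is inconclusive.
7. Compare infected cultures given inhibitor with those given vehicle, and report the difference with a confidence interval. Compare the two mock groups as well, to reveal toxicity or staining changes unrelated to infection.

Your present supply covers this schedule, so you can start as planned.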